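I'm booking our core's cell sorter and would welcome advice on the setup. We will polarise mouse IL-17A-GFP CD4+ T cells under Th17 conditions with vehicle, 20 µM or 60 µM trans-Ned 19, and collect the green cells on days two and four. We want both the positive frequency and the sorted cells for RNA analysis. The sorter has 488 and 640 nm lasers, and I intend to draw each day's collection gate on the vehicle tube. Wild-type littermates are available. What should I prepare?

Prepare drug-treated wild-type cultures, and run them on the sorter before the real sort. Trans-Ned 19 increases GFP-channel signal in mouse CD4+ T cells even in the absence of UV excitation. Your sorter's optics might pick up more or less of this, or none. Any negative cells that do enter the vehicle gate will inflate your frequency and land in the collection tube, diluting the RNA from true positives.

For the pilot:

1. Polarise wild-type CD4+ T cells with vehicle or 60 µM drug, on your intended schedule.
2. On days two and four, wash, stain and hold them just as you would for sorting. Acquire them with the settings you will use for collection.
3. Draw the GFP boundary on live, single vehicle cells and apply it unchanged to the treated cells. Check whether the population moves upward or more of it enters the gate.

If you see either change, a gate for each condition is a fair approach, though I can't say how much it will improve purity in practice:

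4. Grow wild-type cells with vehicle, 20 µM and 60 µM drug alongside the reporter cultures, with enough for both harvests.
5. On each day, run those controls first and place each boundary by one rule, such as the 99.9th percentile.
6. Count and sort each reporter culture using only the boundary from the same dose and day. Save the control files with the sort records.

Do not write off a higher frequency in treated cultures. Under Th17 conditions, partly inhibitory doses of trans-Ned 19 increase the IL-17A reporter-positive fraction even when gates are matched.

Book the pilot sessions first. Sort with your vehicle gate if the treated wild-type cells are indistinguishable from vehicle, and bring all three wild-type controls to each sort if they are not.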